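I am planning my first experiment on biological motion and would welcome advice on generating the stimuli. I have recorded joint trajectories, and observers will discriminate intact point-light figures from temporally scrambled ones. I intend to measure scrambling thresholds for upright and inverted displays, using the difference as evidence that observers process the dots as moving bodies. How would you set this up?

Put the joints within each limb out of sync. Using three limbs per figure, draw three time offsets within ±kS/2, where S is segment duration and k is scrambling strength. Apply that one set to every limb's three joints, in a new random order each time. Staircase k by orientation, expecting thresholds to roughly double upside down. Offsetting whole limbs gives almost no cost, probably because those figures still appear human. The contrast is untested for single figures, walking or continuously visible dots, so pilot both schemes if you use those.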